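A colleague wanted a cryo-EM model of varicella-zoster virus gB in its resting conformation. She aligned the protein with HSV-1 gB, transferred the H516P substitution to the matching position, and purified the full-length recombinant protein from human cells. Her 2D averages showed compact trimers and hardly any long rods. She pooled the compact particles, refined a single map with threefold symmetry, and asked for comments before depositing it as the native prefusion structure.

Depositing now could label an open intermediate as the resting protein. In HSV-1 gB, both closed prefusion and postfusion trimers need straight central helices. H516P favors the kinked, primed state between them, which still looks compact. A scarcity of rods says little about closure.

She should first subclassify in 3D. Straight, bundled helices under a sealed apex indicate closed gB, whereas a cracked top and bent helix tips indicate priming.

The most valuable addition is a wild-type sample. She should express the entire mature protein behind a signal peptide and N-terminal tag, solubilize it in DDM/CHS at pH 8, and count all three states. With its membrane-proximal region and tethering helix intact, HSV-1 gB stays about four-fifths closed under these conditions. The tether appears conserved in varicella-zoster virus, but only her own grids can show whether the proportion carries over.

If she needs a uniform sample, she can test the structural equivalent of HSV-1 S392C/A527C, omitting the proline, and check it against wild type for closure and local distortion.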